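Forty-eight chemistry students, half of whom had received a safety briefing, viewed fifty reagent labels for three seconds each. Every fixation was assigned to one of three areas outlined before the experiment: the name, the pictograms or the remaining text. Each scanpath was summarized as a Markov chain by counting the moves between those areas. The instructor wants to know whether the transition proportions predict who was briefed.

A short scanpath constrains hidden states only loosely, so models that must discover those states from random starting values can differ between runs. In that case the seed can decide significance, a permutation test on one set of fits cannot reveal it, and the analysis must be repeated across seeds.

Here, however, the states are areas outlined beforehand, and each fixation's state is observed. If n(i,j) counts moves from area i to area j, maximizing the likelihood gives P(i,j) = n(i,j)/Σₖ n(i,k). With a fixed rule for empty rows, this returns identical features every time. There is no initialization to vary, so one calculation is enough.

Proceed with ordinary cross-validation for each reagent label, using few features and learning scaling, components and classifier from training students only. Average the accuracies, then repeat with briefing status shuffled among students about 2,000 times. Check that the shuffled averages centre near 50%. If b of the B shuffles match or exceed the real average, report p = (1 + b)/(1 + B).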